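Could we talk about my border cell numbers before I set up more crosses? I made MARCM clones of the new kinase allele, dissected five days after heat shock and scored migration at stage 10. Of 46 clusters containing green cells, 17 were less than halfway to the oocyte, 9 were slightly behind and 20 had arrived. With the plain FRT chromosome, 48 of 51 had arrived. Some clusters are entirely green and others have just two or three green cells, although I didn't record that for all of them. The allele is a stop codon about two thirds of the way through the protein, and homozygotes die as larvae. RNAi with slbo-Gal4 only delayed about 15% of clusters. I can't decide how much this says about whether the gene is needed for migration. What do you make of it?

I think the gene is probably needed for normal migration. You have 57% of clusters delayed, and 37% badly, against 6% delayed in controls. That's convincing for the chromosome, though you still need to tie it to the kinase.

The clusters that arrived may mostly be mosaic, since wild-type border cells can carry mutant neighbours along. Some green cells may not be mutant, either. If your driver is actin-Gal4, GFP may leak from stage 6 onward, probably because Gal4 overwhelms Gal80. Leftover protein or a partly active truncation could also soften the phenotype. The weak RNAi result counts little against you, because slbo-Gal4 comes on only shortly before migration.

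I'd proceed in this order:

1. Rescore any slides or stacks you've kept, recording green and total border cells, with polar cells noted separately. If fully green clusters nearly all stall, the requirement is strong. If many arrive, rule out leak before concluding that some activity remains or the gene is only partly required. Your stock may not leak, so look for green stage 10 border cells in matched flies lacking FLP.
2. Repeat, preferably marking clones by loss of ubi-RFP, which is independent of Gal4. Damage can also remove RFP, so use needles gently, pipette only after fixation and check for false clones in flies lacking FLP. Dissect at five and eight to ten days, aiming for 20 to 30 fully mutant clusters at each, scored blind at stage 10. Use DAPI to count cells and Fas3 to identify polar cells. A stronger defect in the later fully mutant clusters suggests lingering protein.
3. Rescue the clones with a genomic transgene, or UAS plus a driver. This is the most valuable new cross, because any second mutation on that arm also becomes homozygous. An independent allele is a good alternative, and a kinase-dead rescue would test whether catalysis matters.
4. Check where the stop falls. If it removes part of the kinase domain, activity is very unlikely to survive. If the domain is intact, compare homozygotes with the allele over a deficiency, where earlier death suggests a hypomorph.
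5. If you want RNAi support, use the earlier driver c306-Gal4 with UAS-Dicer-2 at 29°C, alongside a matched control.

Stain some stalled clusters for Slbo as well. Normal levels and cell numbers would argue that the cells are specified properly and the problem lies in movement.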